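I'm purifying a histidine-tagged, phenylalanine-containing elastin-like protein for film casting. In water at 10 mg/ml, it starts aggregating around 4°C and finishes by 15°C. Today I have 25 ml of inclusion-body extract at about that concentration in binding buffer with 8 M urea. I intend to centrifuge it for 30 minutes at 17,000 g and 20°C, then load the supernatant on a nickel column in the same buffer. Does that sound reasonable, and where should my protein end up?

Your protein should be in the supernatant, and the half-hour spin is appropriate.

Duration becomes a concern when a hydrophobic ELP is centrifuged just as it starts to aggregate, as yours would be in water at 4°C. Most remains recoverable then, but more is lost the longer the rotor runs. Your extract, however, contains 8 M urea. Even 4 M can lift such a transition above 50°C, so temperature-driven aggregates should be absent at 20°C. The column captures the tag and needs no transition.

Make sure the inclusion bodies have dissolved, and spin as planned. Thorough clarification protects the column, whereas a brief spin would offer little gain in recovery. Draw off the supernatant without disturbing the debris, and load it on resin equilibrated in the same buffer. Keep urea present while you wash and elute. Save portions of the pellet, load, flow-through and eluate for the usual gel, which will reveal any incomplete extraction or poor binding. Then pool the clean fractions and dialyze out the urea before preparing your films.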